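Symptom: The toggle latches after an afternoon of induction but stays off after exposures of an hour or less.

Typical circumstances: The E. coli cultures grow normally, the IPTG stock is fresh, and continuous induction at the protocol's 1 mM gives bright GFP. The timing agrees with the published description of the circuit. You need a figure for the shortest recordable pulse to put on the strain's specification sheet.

Possible cause: The protocol dose may be too low for brief exposures, inflating the apparent minimum severalfold. Agreement with a published time at the same dose does not establish an intrinsic limit.

Action:

1. Set up 1, 2.5, 5 and 10 mM IPTG, and sample each at 15, 30 and 60 minutes and at your proven duration. Merely doubling the dose can miss the threshold. Watch for impaired growth.
2. Wash twice and allow several doublings without IPTG. A construct lacking the feedback repressor, treated identically, should go dark. If it does not, suspect carryover or leftover GFP.
3. Gate single cells against an uninduced culture, since pulsed cells may be only a quarter to a third as bright as continuously induced ones.
4. Find the shortest adequate pulse at each dose. Raise the dose until it stops helping or becomes toxic, then sample more finely. Switching may level off well short of 100%.
5. Confirm that memory lasts under your working conditions.

List duration, concentration, fraction on and time since washout together on the sheet.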